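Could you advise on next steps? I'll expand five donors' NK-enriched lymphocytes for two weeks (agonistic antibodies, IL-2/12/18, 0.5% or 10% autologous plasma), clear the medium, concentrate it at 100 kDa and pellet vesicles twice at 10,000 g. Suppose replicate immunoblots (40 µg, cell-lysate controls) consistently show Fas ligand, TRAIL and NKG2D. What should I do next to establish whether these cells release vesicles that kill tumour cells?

If this project ended with a wrong claim despite clean blots, the likeliest cause would be something in the pellet that came from the medium. Autologous plasma brings its own vesicles and protein aggregates, and a cell-lysate control cannot reveal them. They could make up much of your 40 µg at 10% plasma, though far less at 0.5%. To explain the blots, however, plasma would have to supply all three proteins, and two weeks of activated NK cells are a much more plausible source. It matters more for dosing by protein than for your basic reading.

Your 100 kDa step also retains the agonistic antibodies, and some cytokine or soluble cytotoxic protein could travel with the pellet. Two rounds of pelleting should remove most free protein, so I doubt that this would dominate, but it needs checking once you measure killing. Finally, 10,000 g mainly collects large vesicles, along with apoptotic bodies and debris. Dying cells could supply the same markers, although this should be a smaller contribution if viability is high at harvest.

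Your blots would justify going on to a direct killing assay, since the presence of the ligands does not establish activity. Confirm vesicles by electron microscopy, particle sizing and markers such as CD63 or CD81 with CD56, and record culture viability. Then titrate each donor's preparation onto tumour cells, including a death-ligand-sensitive line such as Jurkat and a normal-cell comparator, and measure death by annexin V and a viability dye at roughly 24 and 48 hours. Compare with complete medium incubated without cells and processed identically, matched by starting volume, and with the final wash supernatant. Check that activity follows the vesicles through size exclusion or a density gradient, then block Fas ligand and TRAIL to test the mechanism. Dose-dependent killing that tracks with vesicles and is absent from those controls would establish your claim.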